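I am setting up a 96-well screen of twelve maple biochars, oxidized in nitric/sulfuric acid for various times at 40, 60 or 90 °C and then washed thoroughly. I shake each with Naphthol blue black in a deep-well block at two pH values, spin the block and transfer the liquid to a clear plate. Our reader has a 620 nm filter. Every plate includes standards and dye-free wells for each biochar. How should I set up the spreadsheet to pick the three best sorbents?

Borrow a scanning reader before you build the ranking. Your hotter and longer treatments may leave biochar that leaches despite washing. The released material apparently binds dye in solution and red-shifts its band by around 35 nm. Through one filter, a band that has moved looks like dye that has gone, so your screen could select the leakiest samples. Dye-free wells cannot correct this, because they contain no dye for the leachate to alter.

Follow this plan for every biochar at both pH values.

1. Run a block with buffer and biochar alone, keeping the same dose and shaking time. Spin it, save the liquid and flag brown wells.
2. Scan those leachates, the test supernatants and dye-only wells across the visible range. Subtract each matching leachate. A sample passes only if its peak position and shape agree with the dye-only wells within replicate scatter. Give this comparison priority.
3. Prepare a dye dilution series in each particle-free leachate. Its blank-corrected spectra should match the same series in buffer. This is a reasoned, unproven extra control, but a mismatch shows interference with no bulk solid present.
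4. Let the spreadsheet return 100 × (C0 − Cf)/C0 only where both shape and response pass. C0 is the concentration in the dye-only wells, and Cf is the concentration left in the test wells.
5. For shifted samples, enter "not quantifiable by this assay," record the leaching and shift, and exclude them from your top three. A longer-wavelength filter will not rescue them, since bound and free dye need not absorb equally. To get a value, validate another method, such as extracting dye from the pellet.

If you remake any samples, try no more than 60 °C for no more than 30 minutes. That boundary rests on very little evidence and may not hold for maple, so scan the mild preparations too.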